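Someone studying spinal injury would naturally assume that mice with shorter strides are weaker. Yet the stronger group can walk worse, probably because greater pain makes them guard their paws. Stride length then ranks motor ability backwards.

Similarly, Hi-C, which sequences contacts between DNA regions, overcounts the inactive X chromosome, possibly because its folding changes how many contacts are recovered. Each measure answers to something besides its intended target.

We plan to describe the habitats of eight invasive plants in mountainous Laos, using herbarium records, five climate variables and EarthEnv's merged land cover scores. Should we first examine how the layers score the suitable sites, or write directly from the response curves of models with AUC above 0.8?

Here too, one reading has two sources, so a difference in either can be blamed on the other.

| Reading | Intended target | Other influence |
|---|---|---|
| Stride | Strength | Probably pain |
| Read count | Chromosome number | Possibly folding |
| Class score | Cover | Agreement among maps |

Where source maps conflict, no class scores highly. Plants recorded there can seem to avoid nearly everything, even in an accurate model.

Take the first route. Find each pixel's highest score across all land classes, leaving out open water. Map it beside suitability and compare presences with background points. If suitable sites score low, report uncertain land cover and withhold avoidance or edge claims. Just as swimming gives a separate test of strength, field data or independent, finer imagery must establish the actual vegetation.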